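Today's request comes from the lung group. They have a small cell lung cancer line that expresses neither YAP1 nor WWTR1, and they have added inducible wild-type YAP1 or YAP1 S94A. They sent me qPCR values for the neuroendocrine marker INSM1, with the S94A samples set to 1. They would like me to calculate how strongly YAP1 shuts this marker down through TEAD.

Setting S94A to 1 catches my eye, because it assumes the mutant is inert. In virus-positive Merkel cell carcinoma, it can raise T antigen while wild-type lowers it, so that baseline exaggerates repression. Whether INSM1 behaves similarly is untested, so I must check.

I will request a matched inducible GFP line and uninduced cultures of everything. Then I will subtract GFP's log2(induced/uninduced) from each construct's and test both differences two-sided. A wild-type decrease with a flat or rising mutant supports TEAD dependence. The repression I quote will be relative to GFP.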